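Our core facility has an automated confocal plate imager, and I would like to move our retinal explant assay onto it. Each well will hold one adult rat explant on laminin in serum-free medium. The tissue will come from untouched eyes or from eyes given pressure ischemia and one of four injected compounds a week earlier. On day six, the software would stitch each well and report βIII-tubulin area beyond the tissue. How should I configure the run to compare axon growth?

Set up the run for three-channel imaging and fiber counting. Explants from ischemic, injected eyes put out more glia, and dozens of these cells carry βIII-tubulin, compared with a handful around control explants. The software will add them to axon area however sharp the images are. You cannot apply a fixed correction, because the size of the error is unknown and true axon growth may rise in the same wells.

1. Include ischemic eyes given vehicle as the comparator for your compounds. If you also want to attribute anything to ischemia, add punctured, injected shams. Ischemia probably provokes the glia, but the needle or injection might do so too.

2. On day six, stain every well for βIII-tubulin, GFAP and nuclei. Use single-stain wells to check for bleed-through.

3. Image the whole circumference of each explant, at a resolution that lets you follow single fibers.

4. Have the software outline the tissue and draw a contour 200 µm outside its edge. Export the images under coded names.

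5. Count each tubulin-positive, GFAP-negative fiber that passes the contour.

6. Leave automatic GFAP subtraction switched off. Axons often grow along glial processes, so removing every GFAP-positive pixel also removes axons. Have a blinded scorer trace individual fibers through these stretches.

7. Record glial outgrowth and double-positive cells as separate outputs. Counting this way is already in everyday use, although it has not been benchmarked against area.

If you want automated area for later plates, first co-stain explants from several retinas in every group. Calculate area with and without glial signal, keeping traceable axons and treating tubulin-positive cell bodies and unresolved overlaps as possibly glial. Adopt area only if that signal is negligible in all groups and its removal leaves the group differences unchanged. Otherwise, compare the compounds on the counts.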